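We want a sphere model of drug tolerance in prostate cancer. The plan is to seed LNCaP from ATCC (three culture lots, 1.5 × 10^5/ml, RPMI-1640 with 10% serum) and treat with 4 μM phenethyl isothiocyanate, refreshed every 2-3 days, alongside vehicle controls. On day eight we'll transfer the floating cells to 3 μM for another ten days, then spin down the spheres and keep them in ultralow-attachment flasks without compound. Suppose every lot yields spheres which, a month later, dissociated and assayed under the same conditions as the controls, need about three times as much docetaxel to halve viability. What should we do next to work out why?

Eighteen days of selecting floating survivors could enrich a rare contaminating line. However, it would have to be present in all three ATCC-derived cultures, and LNCaP itself attaches weakly and aggregates readily. Contamination is unlikely, and routine STR profiling when you bank the spheres is enough.

Growth rate matters more. Docetaxel mainly kills dividing cells, so slower cycling after suspension culture could plausibly produce a threefold shift. Dissociation and matched assay conditions largely remove poor drug penetration as an explanation, but do not equalise proliferation.

I would treat this as reproducible tolerance in LNCaP-derived cells and test slow cycling first. Measure doubling time and EdU incorporation, then repeat the docetaxel curves with starting cell counts, growth-rate correction and a direct death readout. Include untreated LNCaP grown in ultralow-attachment flasks for the same period to separate the compound's contribution from that of suspension. Also return the spheres to adherent culture for several passages to see whether tolerance reverses. If correction removes the shift, pursue what holds the cells out of cycle. If it persists, test docetaxel accumulation with and without an ABCB1 inhibitor, then use RNA sequencing to choose androgen receptor, neuroendocrine or apoptotic pathways to perturb.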